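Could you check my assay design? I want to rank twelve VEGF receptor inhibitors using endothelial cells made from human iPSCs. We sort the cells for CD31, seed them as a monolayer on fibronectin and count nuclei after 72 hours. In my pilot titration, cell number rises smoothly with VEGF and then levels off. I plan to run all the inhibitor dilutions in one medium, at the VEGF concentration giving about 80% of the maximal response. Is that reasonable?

Stem cell spheroids that develop endothelial and mural cells together in a gel can build vessels without added VEGF and FGF2, probably by supplying their own. Supplements there mainly change how vessels form and which drugs affect them, so those screens need both supplemented and basal medium.

Your cells are a sorted monolayer, and their number clearly depends on the VEGF you add. Go ahead with your single concentration. Include vehicle and no-VEGF controls on each plate, fit inhibition curves, and rank the IC50 values across independent cell batches.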